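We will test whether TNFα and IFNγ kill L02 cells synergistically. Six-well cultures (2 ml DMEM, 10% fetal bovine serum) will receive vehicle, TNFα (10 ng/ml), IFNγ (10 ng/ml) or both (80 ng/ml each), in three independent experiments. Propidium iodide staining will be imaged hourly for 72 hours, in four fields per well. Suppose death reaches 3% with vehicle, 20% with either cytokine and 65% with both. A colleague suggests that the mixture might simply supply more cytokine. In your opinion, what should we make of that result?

A cell in a single-cytokine well encounters 10 ng/ml of one ligand. In the combination well it encounters eight times as much of each, or sixteen times the total cytokine. Independent killing at the lower doses predicts about 34% death after allowing for background, so 65% looks impressive, but that prediction applies only to a mixture containing 10 ng/ml of each.

The mismatch would be harmless if both responses had already plateaued. That is possible with high-affinity receptors, but nothing here shows it. Over 72 hours, cells bind, internalise and degrade ligand, so a higher dose can both strengthen and prolong signalling, pushing more cells into death. If each cytokine alone killed about 42% at 80 ng/ml, independent action would give about 65%. A doubling of death over an eightfold dose increase is entirely plausible.

The colleague's objection therefore holds. IFNγ can sensitise cells to TNFα, so synergy may well exist, but this result would show only that the high-dose mixture kills more than either low-dose treatment. Each cytokine should be tested alone and combined at both 10 and 80 ng/ml, ideally within a dose matrix. Death well above 34% with 10 ng/ml of each would support synergy relative to independent action.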